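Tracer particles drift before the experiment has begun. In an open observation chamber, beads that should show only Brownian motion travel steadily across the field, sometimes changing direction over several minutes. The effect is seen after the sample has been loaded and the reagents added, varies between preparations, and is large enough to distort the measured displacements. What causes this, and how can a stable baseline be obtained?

The likeliest cause is evaporation from the open chamber. It draws liquid toward the edges and creates temperature and concentration gradients that drive surface flow, while shifting room air changes the direction. Sealing the sample usually cures it. Use a slide and coverslip with a spacer about 100 µm thick, fill the space completely without bubbles, and close the edges with VALAP or vacuum grease. Avoid nail polish, whose solvents can enter the sample.

Next most likely is uneven mixing, since reagents that differ in density or surface tension can drive currents for many minutes. Premix everything at the microscope's temperature before loading, or match the solutions as closely as possible if they must be added later. Heating by the lamp and movement of the stage are the other candidates. Keep the illumination low, clamp the slide, and let the microscope warm up for 30 to 60 minutes.

To tell these apart quickly, first look at a bead stuck to the glass. If it travels with the others, the drift is mechanical. If it stays put, cover the chamber, and a marked slowing within a minute or two implicates evaporation or draughts. Then compare beads in plain buffer with and without the reagents to test for mixing flows. Drift that grows with lamp brightness indicates heating.

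If the chamber must stay open, use a humidified enclosure or a layer of mineral oil, provided your reagents don't partition into it. Either way, allow 10 to 15 minutes for settling and record a short baseline for each preparation, at least ten bead diameters from the walls. The mean displacement should be indistinguishable from zero, and the mean squared displacement should be linear in time. For reference, a 1 µm bead in water at 20 °C has a diffusion coefficient of about 0.43 µm²/s.

Any small, uniform drift that remains can be removed by subtracting the mean motion of many beads, though that also removes any collective motion you intend to measure.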